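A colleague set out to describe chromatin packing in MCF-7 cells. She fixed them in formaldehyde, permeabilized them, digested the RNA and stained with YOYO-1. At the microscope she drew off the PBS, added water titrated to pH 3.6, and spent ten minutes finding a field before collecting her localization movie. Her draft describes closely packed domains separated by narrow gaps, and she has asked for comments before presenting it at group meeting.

Review: The tight packing may come from the preparation. Such a fast pH drop can remove about 40% of a fixed nucleus's volume in the time she spent focusing, despite the low salt. That figure is tentative for MCF-7, so she should check with paired confocal stacks.

She should repeat the experiment with cells sealed in just-made PBS containing glucose (10%), glucose oxidase (0.5 mg/ml) and catalase (40 µg/ml), recording three to five hours later as a duplicate approaches pH 3.7. This slow descent preserves geometry much better and lowers background.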